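When you use a gatekeeper mutant to test whether a kinase inhibitor slows growth through its intended target, a resistant enzyme can give more sensitive cells. Purified Plasmodium falciparum CDPK1 with an altered gatekeeper is over tenfold resistant to the inhibitor BKI 1294, yet cultured blood-stage parasites carrying it are about 1.5-fold more sensitive than wild type. Reading absent resistance simply as off-target action overlooks that the cells have changed in another way, and risks rejecting a target on a confounded comparison.

The purified mutant has about half the normal activity on a stand-in substrate, although the parasites grow normally. They are also about 1.5-fold more sensitive to an inhibitor of PKG, another kinase that BKI 1294 hits. PKG or a kinase it controls may be compensating for weakened CDPK1, but a clonal difference or a weakened shared pathway could also explain the shift. Another CDPK1 inhibitor, which the mutant enzyme resists and which spares purified PKG, gives neither extra sensitivity nor resistance in parasites, so hitting PKG does not by itself explain the missing resistance. Whether compensation can hide true on-target action is not established.

The usual on-target reading still holds when mutant cells show strong, specific resistance, because sensitization cannot create it. A plain IC50 comparison is also right for purified enzymes.

With any kinase, do not take normal growth as proof of normal activity. Compare mutant and wild-type phosphorylation of a separate substrate, normalized to enzyme amount, since autophosphorylation can persist when substrate phosphorylation is nearly gone.

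If your mutant is weakened and the cells lack resistance, test your inhibitors against suspected backup kinases. One way to probe the shift is to add dose-response curves for a selective backup inhibitor and for a second target inhibitor that the mutant enzyme resists and that spares the backup. Calculate mutant-to-wild-type EC50 ratios, with confidence intervals from log ratios, replicating enough to resolve 1.5-fold shifts.

Extra sensitivity confined to compounds that hit the backup suggests greater dependence on it. If only the second target inhibitor shows resistance, the allele works and your compound probably also hits something else, possibly the backup. If neither does, keep off-target action as a leading explanation.

Before drawing a conclusion from absent resistance, compare wild type with two independent mutant clones to catch clonal differences, include an unrelated drug to catch general sensitivity changes, and measure target inhibition in treated cells.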